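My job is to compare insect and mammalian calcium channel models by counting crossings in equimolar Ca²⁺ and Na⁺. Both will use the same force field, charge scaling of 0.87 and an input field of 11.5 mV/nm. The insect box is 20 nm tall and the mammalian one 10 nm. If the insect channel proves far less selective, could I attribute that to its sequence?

Parameter differences can't be blamed, as the force field is shared. But an identical setting needn't deliver an identical push. Where competing routes respond differently to driving force, unequal pushes can masquerade as unequal systems.

Voltage is scaling factor times field times box height, so the mammalian channel gets 100 mV and the insect one 200 mV. That step alone takes simulated CaV1 from strongly calcium-selective to about 1:1, probably by undermining calcium's block of sodium. The insect pore may behave likewise, and I could be crediting evolution with an effect of box size.

So I couldn't draw that conclusion. Crossing ratios are comparable only at matched effective voltage, and physiological ones need about 100 mV or less. I'll lower the insect field to 5.75 mV/nm, collect tens of microseconds for each channel, and calculate counting intervals. Only a gap that survives this would be worth tracing to sequence.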